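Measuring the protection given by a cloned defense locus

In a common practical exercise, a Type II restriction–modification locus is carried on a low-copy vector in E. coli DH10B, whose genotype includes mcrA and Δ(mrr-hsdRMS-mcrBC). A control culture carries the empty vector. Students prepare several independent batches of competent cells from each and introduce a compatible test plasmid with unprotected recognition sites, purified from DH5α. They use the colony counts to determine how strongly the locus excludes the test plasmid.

Comparing cells with and without an entire locus assumes that their other barriers are equal. This can fail when the methyltransferase keeps a methylation-dependent nuclease repressed. Cells without the locus then attack methylated plasmid, and restriction is underestimated unless an endonuclease-only mutant serves as the reference.

The host genotype settles the matter here. DH10B lacks functional McrA, McrBC and Mrr, the methylation-dependent restriction systems of E. coli K-12. There is no such nuclease to release, and the empty-vector culture is a suitable reference.

Use equal, nonsaturating amounts of test plasmid. For each transformation, divide the colony count by the micrograms of DNA added and by the fraction of the recovery culture plated. Then calculate:

fold restriction = empty-vector efficiency / locus-bearing efficiency.

Take the logarithm of this ratio for each pair of batches, find the mean and its confidence interval, and convert them back to the original scale. A large ratio indicates strong exclusion. A narrow interval around one means that the cloned locus restricts this plasmid little under the conditions used.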